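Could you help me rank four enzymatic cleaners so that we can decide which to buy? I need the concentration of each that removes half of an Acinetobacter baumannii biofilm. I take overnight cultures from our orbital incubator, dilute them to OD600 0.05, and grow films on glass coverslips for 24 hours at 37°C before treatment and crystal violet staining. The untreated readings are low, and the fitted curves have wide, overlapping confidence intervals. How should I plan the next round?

Most people would first add doses and replicates, trusting the fixed OD to standardize the inoculum. However, every point on your curves is divided by a weak control. Your shaken starters are the first suspect, because their history survives dilution, and static starters give much more biofilm.

1. Grow fresh colonies in low-salt LB at 37°C for about 24 hours with no agitation, keeping vessel and volume constant.
2. Mix at harvest and dilute immediately to OD600 0.05 in fresh medium. Do not insert a shaken subculture.
3. Pilot this against shaken starters of the same age, with at least three independent cultures each. Divide the blank-corrected static signal by the shaken one, since the gain for your strain cannot be assumed. Check that scatter is small beside a 50% reduction.
4. Repeat all four dose series from static starters, leaving the earlier data out of the fits.
5. Fit the blank-corrected ratio of treated to untreated signal against concentration, and find where it reaches 0.5.

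The resulting ranking describes biomass removal from glass and does not establish killing.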